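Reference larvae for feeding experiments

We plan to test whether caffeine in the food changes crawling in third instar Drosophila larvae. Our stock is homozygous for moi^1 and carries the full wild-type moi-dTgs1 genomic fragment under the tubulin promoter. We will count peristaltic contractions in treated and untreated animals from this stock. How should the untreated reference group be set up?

1. Use the stock as it is. Rescued moi^1 animals make an impaired reference when their transgene supplies only moi, because the allele also lowers dTgs1, the second protein encoded by the same transcript. This stock carries both coding sequences intact under the tubulin promoter, which restores dTgs1.

2. Divide larvae from the same egg collection between caffeine food and plain food. Keep density and temperature equal so that diet is the only planned difference.

3. Select 10 to 12 third instar larvae from each group, matched for stage, since crawling changes during development.

4. Have someone else code the groups, so that your expectations cannot influence the counts.

5. Let each larva settle on 1% agarose, then count contractions per minute in ten repeated measurements. A uniform surface and repeated counts reduce noise.

6. Average the counts for each larva, because repeated readings of one animal are not independent. Compare the diets using those averages, with the untreated siblings as your reference.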